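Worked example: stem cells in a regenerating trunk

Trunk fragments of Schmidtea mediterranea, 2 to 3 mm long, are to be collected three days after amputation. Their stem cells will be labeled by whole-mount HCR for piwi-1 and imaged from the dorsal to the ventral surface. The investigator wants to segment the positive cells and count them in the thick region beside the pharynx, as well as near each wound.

Treat the bleached fragments with DEEP-Clear S1 for 30 minutes at 37°C before adding probes. This does most to make cells beside the pharynx usable, because it substantially raises their brightness while evening out labeling through the tissue. A conventional proteinase K digest would admit probes more deeply but brighten cells only slightly at best. It can be omitted altogether, since S1 gains nothing from it.

The complete sequence has four stages.

**Preparation.** Paraformaldehyde fixation is followed by reduction, methanol storage, rehydration and formamide/peroxide bleaching. The S1 treatment comes next, and the reagent is removed with SSCT (5× SSC containing 0.1% Triton X-100).

**Hybridization.** The fragments are held at 37°C for a 30-minute prehybridization and a two-hour incubation with 10 nM probes. Unbound probe is removed in four changes of HCR wash buffer, each lasting 30 minutes, at room temperature (about 23°C). The temperature matters, because the customary 37°C washes leave only about a third as much signal.

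**Amplification.** After an SSCT rinse and equilibration in amplification buffer, the fragments spend the night at room temperature with each hairpin at 60 nM. They are washed in SSCT for over an hour, post-fixed in 4% paraformaldehyde for ten minutes, quenched in 0.125 M glycine for ten minutes, and washed once more.

**Mounting.** ProLong Glass keeps specimens still through lengthy acquisitions. Fluoromount-G or 80% glycerol gives a little more signal. Scale S4 must not be substituted, as HCR fluorescence is lost in it.

Irradiated animals, which lose their stem cells, test whether the gentler washes have preserved specificity. A no-probe sample reveals probe-independent background. Evidence for this preparation comes from one laboratory and does not establish counting accuracy. The investigator should therefore plot cell brightness against depth under unchanged settings and compare manual with automated counts in single planes beside the pharynx. A handsome maximum projection cannot answer that question.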